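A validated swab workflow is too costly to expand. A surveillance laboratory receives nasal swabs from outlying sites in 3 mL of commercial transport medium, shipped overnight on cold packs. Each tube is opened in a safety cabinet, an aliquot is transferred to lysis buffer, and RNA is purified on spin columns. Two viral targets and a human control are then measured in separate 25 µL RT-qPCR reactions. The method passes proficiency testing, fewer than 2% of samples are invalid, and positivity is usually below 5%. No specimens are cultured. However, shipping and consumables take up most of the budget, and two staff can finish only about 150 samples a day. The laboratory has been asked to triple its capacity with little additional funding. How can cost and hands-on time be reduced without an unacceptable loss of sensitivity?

I would replace the columns with extraction-free testing and combine the three assays in one 10 to 12.5 µL multiplex reaction. That removes most manual work and cuts master mix use at least sixfold.

Collect swabs in barcoded tubes prefilled with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K, which keeps about two weeks at room temperature. This saves medium and possibly cold packs, since SARS-CoV-2 RNA can last three days in it at room temperature, probably because the enzyme destroys RNases. Check this for your targets. On receipt, heat the unopened tubes for 30 minutes at 37°C and 30 at 75°C, then transfer 2 µL, or more if validated, into an inhibitor-tolerant mix by multichannel pipette. The smaller collection volume helps offset the concentration lost by dropping columns. Check that the liquid reaches temperature and no protease activity remains, and validate virus inactivation before working outside the cabinet.

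Before switching, compare paired swabs from about 50 positives per virus, including weak ones, and 100 negatives. Set acceptance criteria first, such as 95% positive agreement and under 2% invalids. Include your oldest tubes and warmest, longest shipment, and check that a strong target does not mask a weak one.

If prefilled tubes disappoint, try 1 mL of saline, or dry swabs eluted in the cabinet in 0.3 to 0.5 mL of low-EDTA TE with about 0.5 mg/mL proteinase K (10 minutes at 56°C, then 10 at 95°C). If direct testing loses too much sensitivity, extract pools of five with magnetic beads and retest positive pools individually. At 5% positivity, that needs about 43 tests per 100 samples, but costs roughly 2.3 cycles and hides poorly collected swabs.

Introduce the multiplex first, since it pays off with either route.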